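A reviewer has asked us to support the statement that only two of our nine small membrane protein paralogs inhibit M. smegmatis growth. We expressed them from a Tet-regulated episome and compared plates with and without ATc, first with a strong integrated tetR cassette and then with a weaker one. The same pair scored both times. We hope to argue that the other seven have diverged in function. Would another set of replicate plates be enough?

More plates would share the same blind spot. Even a weak tetR cassette can restrain expression in the presence of ATc, so a paralog that needs more protein to inhibit growth could look inactive every time.

Remove the repressor from the experiment. Prepare one batch of the parent strain without tetR and electroporate matched amounts of all nine plasmids, with empty-vector and no-DNA controls. Your two hits serve as positive controls. Verify that these preparations give normal yields in uninduced TetR cells.

Count colonies on selective plates and express the yield per microgram as a fraction of empty vector's in the same host. A tenfold loss means little, while inhibitors typically lose a thousandfold or more. A hundredfold loss is a tentative boundary to check against your independent repeats. Any paralog that reproducibly crosses it joins your two hits.

Before arguing for divergence, confirm that the remaining repressor-free transformants grow normally and retain intact promoters and inserts. Then blot tagged versions beside one of your hits, since a negative paralog may simply accumulate poorly.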